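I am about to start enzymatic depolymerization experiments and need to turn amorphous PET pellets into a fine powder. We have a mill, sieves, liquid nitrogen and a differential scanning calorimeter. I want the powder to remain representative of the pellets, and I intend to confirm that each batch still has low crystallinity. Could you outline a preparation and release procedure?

Pre-freeze the pellets in liquid nitrogen, mill them cold, and keep some unground for comparison. Then add one measurement to your release test: the height of the glass-transition step. Milling can convert the mobile amorphous fraction (MAF) to a rigid amorphous fraction (RAF) that resists enzymes. Crystallinity can miss this, whereas the step shrinks.

Dry powder and pellets at room temperature. With heat capacity calibrated, heat three 5–10 mg portions of each from 0 to 300 °C at 10 °C/min. On the first heating, extend peak-free baselines to the transition midpoint and divide their separation in W/g by 0.167 K/s to obtain ΔCp. Integrate the melting and cold-crystallization peaks, then calculate:

Xc = (ΔHm − |ΔHcc|)/(140 J/g)

MAF = ΔCp/(0.405 J/(g·K))

RAF = 1 − Xc − MAF

Release a batch only when all three match the pellets. Try three percentage points for crystallinity (Xc) and five for the others. Those limits are untested, so refine them from your replicates and check whether hydrolysis follows MAF in pre-frozen and uncooled powders sieved alike.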